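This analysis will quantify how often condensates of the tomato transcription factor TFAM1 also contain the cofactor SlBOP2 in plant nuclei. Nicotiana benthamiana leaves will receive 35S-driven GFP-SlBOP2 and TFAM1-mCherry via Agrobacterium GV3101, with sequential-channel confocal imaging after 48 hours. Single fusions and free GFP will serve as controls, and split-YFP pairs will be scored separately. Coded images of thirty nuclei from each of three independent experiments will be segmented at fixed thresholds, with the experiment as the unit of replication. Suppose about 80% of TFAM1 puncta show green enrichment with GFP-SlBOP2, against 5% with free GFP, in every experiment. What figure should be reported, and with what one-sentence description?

If I follow a TFAM1-mCherry molecule, it is made in an infiltrated leaf cell, enters the nucleus and meets rising concentrations of both fusions. By 48 hours, much of the protein has had hours to mature its fluorophore and find partners. With 35S driving expression, it is probably more abundant than in a tomato meristem, so I would name the expression system in the description.

My molecule also meets the leaf's own proteins, including relatives of BOP and TFAM1. Could one of them bring SlBOP2 into the same punctum? That is possible, and split-YFP would not exclude it. But the question is how often the condensates contain SlBOP2, and a bridged molecule is still inside. Even if bridging explained every shared punctum, the count would hold. It would matter only for a claim that the two bind directly or suffice to form condensates together.

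Next, the leaf piece is cut, mounted and left under a coverslip for some minutes. Could wounding or oxygen shortage create the overlap just before I measure it? In freshly mounted, intact cells away from the cut edge, I expect the nuclear environment to change little. Stress would have to drive SlBOP2 into most puncta within minutes while sparing free GFP, in all three experiments, which seems unlikely. The 5% control value also tells me that the tag and the scoring background explain little of the 80%.

I would report about 80%, as the mean of the three experiment-level percentages with their spread, and show the 5% control alongside it without subtracting. My sentence would be: "In N. benthamiana leaf nuclei transiently co-expressing the 35S-driven fusions, about 80% of TFAM1-mCherry puncta were enriched for GFP-SlBOP2 at 48 hours, compared with about 5% for free GFP (three independent experiments, 30 nuclei each)."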